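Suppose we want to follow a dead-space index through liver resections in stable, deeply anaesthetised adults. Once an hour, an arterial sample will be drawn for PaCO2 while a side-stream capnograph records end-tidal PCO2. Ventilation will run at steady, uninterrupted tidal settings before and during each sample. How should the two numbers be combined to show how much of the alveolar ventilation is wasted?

Picture the end of a breath as a mixture from two compartments. Perfused alveoli supply gas with a PCO2 close to the arterial value. Unperfused alveoli, contributing a fraction f, supply almost no CO2. The end-tidal pressure, PETCO2, is then approximately (1 − f) × PaCO2. Rearranging gives:

f ≈ (PaCO2 − PETCO2) / PaCO2.

For example, pressures of 40 and 34 mm Hg would give 0.15. This is an index, since shunt and uneven emptying also affect the difference.

The same dilution causes trouble when end-tidal PCO2 has to stand in for an unmeasured PaCO2. For that purpose, a 10-second inspiratory hold and a 4-second expiration remove the average underestimate in patients like these. A gap closed that way does not show that dead space has gone, because CO2 building up during the pause might simply offset the dilution.

Here, however, PaCO2 is measured directly and the breaths are undisturbed, so the gap is the very signal we want. Pair each blood gas with the simultaneous ordinary end-tidal value and calculate f as usual.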